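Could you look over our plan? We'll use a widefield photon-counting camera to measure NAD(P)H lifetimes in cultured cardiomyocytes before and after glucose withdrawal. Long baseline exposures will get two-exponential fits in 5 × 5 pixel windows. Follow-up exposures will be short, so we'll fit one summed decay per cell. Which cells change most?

Switching analyses could create a response. In cultured cells, window fits can underestimate lifetimes at low counts, while pooling largely removes that bias. Pool at both times, with matched counts and one algorithm.

Experience differs across labs, so analyze several recordings both ways and test agreement between alternate frames. In retinal pigment epithelium, single-cell components repeat poorly, whereas phasors repeat very well.

Fitted values can classify metabolism better, so keep them if yours repeat. Otherwise, average components per image and rank cells by movement in phasor coordinates, the normalized Fourier coefficients at your laser's repetition frequency.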